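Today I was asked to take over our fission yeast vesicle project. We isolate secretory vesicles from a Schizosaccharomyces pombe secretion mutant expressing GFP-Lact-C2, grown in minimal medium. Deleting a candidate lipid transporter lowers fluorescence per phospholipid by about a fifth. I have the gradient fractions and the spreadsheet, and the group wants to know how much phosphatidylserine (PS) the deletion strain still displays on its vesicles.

The natural first move is to divide deletion by parent and answer 80%. But that assumes vesicles without PS would be dark. In budding yeast grown in synthetic medium, they can give over half the control signal. That estimate is tentative and may not carry over to our species, so I have to measure our background.

I need our secretion mutant with its PS synthase deleted and the same probe expressed. I will confirm that it lacks PS, grow all three strains in identical medium with ethanolamine, and check that each yields a clean vesicle peak.

With r and b as the deletion and PS-free signals per phospholipid, each divided by the parent's, remaining exposure is (r − b) / (1 − b). If b were 0.1, my 80% would barely change. If it were 0.6, only half would remain.

I will calculate this per independent preparation, report the uncertainty, and test against both controls, drawing no conclusion if they overlap. Equal background and linearity remain assumptions. Before blaming flipping, I also need total vesicle PS.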